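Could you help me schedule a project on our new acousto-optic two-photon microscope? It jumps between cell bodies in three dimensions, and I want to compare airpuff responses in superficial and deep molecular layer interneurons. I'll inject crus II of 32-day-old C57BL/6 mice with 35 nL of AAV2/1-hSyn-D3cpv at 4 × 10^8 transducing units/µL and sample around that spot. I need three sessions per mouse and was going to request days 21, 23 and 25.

Request much earlier dates. With this injection, nearby interneurons are ready by days 3–4, and the chance to image them ends around day 6. Axons bleb 2–3 days later, and cells die over a further 2–4 days. That rests on appearance alone, so the fraction lost is unknown. Don't count on the new scanner to help, as there are anecdotal signs of blebbing even in fields never imaged.

1. Pilot this batch. Inject two or three mice at your dose and two or three at a tenth of it. Take full structural stacks every 2–3 days from day 3 to day 28, because sampling only somata would miss the axons. Look for blebs and vanished cells, and don't treat brightness as health.

2. Choose the dose. If yours does no damage, your original dates stand. If only the diluted virus spares the cells and gives enough signal, use it. Otherwise, continue with the steps below.

3. Inject 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus, and mount the window 24 hours later. This extends imaging to about day 12, though the damage still comes. Do both, since the delayed implantation may account for part of the gain.

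4. Habituate the mice before surgery and try days 4, 6 and 8. Aim to be done by day 10, or day 5 without mannitol. These timetables have yet to be tested, so follow pilot mice on your chosen protocol too.

5. Record awake, averaging about 40 airpuffs, because anesthesia eliminates the responses.

6. Return 2–3 days after the last session. Responsive cells whose axons are still smooth, particularly the baskets around Purkinje somata, mean the schedule is working.

Reserve the early slots now, and if the pilot shows damage sooner than expected, move the last session to 2–3 days before it.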